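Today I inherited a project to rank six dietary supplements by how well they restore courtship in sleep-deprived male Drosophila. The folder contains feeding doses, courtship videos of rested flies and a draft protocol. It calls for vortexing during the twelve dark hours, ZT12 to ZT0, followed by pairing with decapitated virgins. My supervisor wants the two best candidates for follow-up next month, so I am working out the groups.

The standard overnight treatment would probably leave me almost nothing to rescue, because males still court well the next morning. I would be ranking noise. ZT16-ZT4 should give some reduction, but I want the large deficit expected from sixteen hours.

That expectation rests on one strain, so I'll establish it on our unsupplemented food first. One group gets 15 seconds of vortexing per minute over ZT12-ZT4, one gets 30 seconds per minute over ZT20-ZT4, and one rests. Multiplying each window by its shaking fraction gives 240 minutes for both treatments. I'll film about 24 males per group for ten minutes at ZT4.5.

Much better courtship after the eight-hour window would point to extended sleep loss. If both treatments suppress it equally, I might be screening for protection against physical stress. I'll also track walking and check separate flies for rebound against their own time-matched baseline.

Once that works, I'll rank supplements by how much they narrow the gap between deprived and rested males on the same food, without lowering rested courtship.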